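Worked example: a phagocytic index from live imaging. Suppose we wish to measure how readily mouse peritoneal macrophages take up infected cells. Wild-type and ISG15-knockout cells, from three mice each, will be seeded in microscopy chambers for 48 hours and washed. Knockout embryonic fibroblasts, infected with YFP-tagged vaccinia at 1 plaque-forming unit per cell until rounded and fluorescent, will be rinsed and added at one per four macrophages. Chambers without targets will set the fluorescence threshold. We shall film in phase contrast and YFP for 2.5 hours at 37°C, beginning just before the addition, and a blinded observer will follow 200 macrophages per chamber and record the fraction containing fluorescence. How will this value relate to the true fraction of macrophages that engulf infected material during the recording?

A macrophage could also become fluorescent by being infected, so we should consider whether that would inflate the count. Rinsing removes most free virus, and any remaining particles must enter a cell and produce enough mature YFP to be seen. Within 2.5 hours, that should give at most a faint signal, whereas engulfment delivers already bright material in a discrete body. Following each cell on film also lets the observer distinguish uptake from passing contact and record it before phagosomal acid dims the YFP. The measured value should therefore be a good approximation of the true fraction of macrophages that engulf infected material, in both genotypes.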